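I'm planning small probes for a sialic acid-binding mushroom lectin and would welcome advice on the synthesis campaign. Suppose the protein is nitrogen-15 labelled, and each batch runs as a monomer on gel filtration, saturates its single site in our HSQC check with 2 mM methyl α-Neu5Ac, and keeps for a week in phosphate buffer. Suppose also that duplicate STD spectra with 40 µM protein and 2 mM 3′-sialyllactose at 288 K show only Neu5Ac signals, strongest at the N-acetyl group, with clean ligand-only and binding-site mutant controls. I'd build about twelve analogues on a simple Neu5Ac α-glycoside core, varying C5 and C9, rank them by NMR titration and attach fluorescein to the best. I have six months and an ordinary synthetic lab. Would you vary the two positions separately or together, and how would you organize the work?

Your data support the simple core. The methyl glycoside binds on its own, and the lactose shows no STD signal, so you are unlikely to lose important contacts by dropping it. The anomeric substituent probably points toward solvent, making it the natural place for fluorescein. The strong N-acetyl signal suggests close contact at C5, although it cannot tell you whether there is spare room. Nonspecific binding and aggregation are unlikely explanations, given the mutant control and a monomer with one saturable site.

Saturation at 2 mM implies a dissociation constant of a few hundred micromolar or less. With about 50 µM protein, HSQC titrations should distinguish affinities down to roughly 5 to 10 µM. Your best compounds could tie below that, but any of them would then be a reasonable candidate for labelling. Supply looks manageable too: thirteen 0.5 mL samples need about 330 nmol of protein, or 5 to 7 mg if it is 15 to 20 kDa, and each titration uses around a milligram of ligand. At about a day per titration, several fit within a batch's lifetime.

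Synthesis time is the tighter limit. Twelve compounds in a full grid would explore only three groups at one position and four at the other, each needing both modifications. Single changes explore more groups in fewer steps. Their effects may not add perfectly, but C5 and C9 project in different directions, so approximate additivity is a fair bet.

I would vary them separately, then combine the winners. Spend the first two months making the C5 amine and C9 azide of the α-methyl glycoside as common intermediates. In months three and four, prepare about five small C5 acyl variants and five C9 amides that retain the N-acetyl group, titrating them in batches against the parent. Use month five for two combinations, and month six to finish the best as a fluorescein conjugate through a short anomeric linker.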